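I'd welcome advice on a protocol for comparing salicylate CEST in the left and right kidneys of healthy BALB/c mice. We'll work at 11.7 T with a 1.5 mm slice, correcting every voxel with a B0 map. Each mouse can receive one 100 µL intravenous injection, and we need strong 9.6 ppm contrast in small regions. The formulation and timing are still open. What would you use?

Most people would first worry about a field difference between the two sides, but your B0 correction deals with that.

I would think harder about the formulation, because choosing what to detect doesn't settle what to administer. The body stands between syringe and voxel, and it handles related compounds differently. If a masked compound is uncovered fast enough, how well it reaches the tissue can count for more than whether it starts out active.

Sodium salicylate is ready to give contrast, while aspirin must lose its acetyl group. Blood and liver esterases remove that within minutes, however, and picking the ready-made agent would leave your small regions needlessly close to the noise.

Use aspirin DL-lysine. Expect a quicker rise and about 15% kidney contrast, compared with about 5% from equimolar sodium salicylate. Treat the gain as approximate, since data are sparse. Looser binding to albumin may help aspirin's delivery, but that is untested.

Make it up fresh at 98 mg/mL (300 mM) in sterile water. Your bolus will supply about 240 mg/kg of aspirin, so establish that the mice tolerate it. Acquire unsaturated references (M0) and baselines at ±9.6 ppm, with 6 µT saturation for 3 seconds and a 10-second repetition time. After injecting, alternate the offsets for 60–70 minutes. Calculate 1 − Mz/M0 from the saturated signal at +9.6 ppm, subtract the baseline mean, and smooth over about 20 images. Compare the two kidneys at the peak, 30–40 minutes after injection.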